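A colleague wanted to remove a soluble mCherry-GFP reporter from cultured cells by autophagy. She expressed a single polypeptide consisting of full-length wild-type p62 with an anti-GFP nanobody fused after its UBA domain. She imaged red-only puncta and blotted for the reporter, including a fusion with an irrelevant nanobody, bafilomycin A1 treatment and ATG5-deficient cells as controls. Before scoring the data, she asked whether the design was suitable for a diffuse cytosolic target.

A hasty review would reject this design for soluble cargo because it places a nanobody beside the UBA domain. That would confuse being fused to p62 with binding to it.

The concern arises when a degrader recruits p62 through a binder directed against p62 itself. Such a binder can disrupt oligomers even from an epitope far from PB1. Capture may then depend on a densely assembled target to bring enough LC3-interacting motifs together, leaving soluble cargo untouched.

Her nanobody recognizes GFP. Nothing in the construct is a binder against p62, and the wild-type PB1 domain is available to oligomerize. This kind of direct fusion is the usual positive control for soluble reporters, so she has no need to redesign it or switch to clustered cargo.

She should score the experiment as planned. Red-only puncta indicate delivery to acidic compartments, where GFP fluorescence is quenched. Reporter loss relative to the irrelevant fusion supports autophagic degradation if it is reduced by bafilomycin A1 and depends on ATG5.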